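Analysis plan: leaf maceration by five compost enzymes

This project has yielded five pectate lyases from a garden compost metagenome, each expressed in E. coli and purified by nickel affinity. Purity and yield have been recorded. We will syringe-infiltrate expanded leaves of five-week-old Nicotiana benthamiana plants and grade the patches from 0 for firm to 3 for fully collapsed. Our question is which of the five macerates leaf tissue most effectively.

Each grade arises from an enzyme cleaving pectin at the pH its buffer provides, together with any injury from the buffer itself. Pectate lyase optima can differ by several pH units, enough to separate collapse within hours from almost no response. A single buffer would thus confound ability with buffer preference. Our primary comparison will place each enzyme at its measured optimum.

1. Profiles come first. We will prepare 50 mM acetate, MES, Tris and glycine buffers covering pH 3.8 to 10, with overlaps to reveal effects of buffer identity. Reactions will combine 10 µL of desalted enzyme with 190 µL of buffer containing 0.2% polygalacturonate and 0.1 mM calcium chloride, read at 235 nm against matching blanks. The rate in µmol/mL/min equals absorbance change per minute ÷ (4.6 × path length in cm).
2. Each enzyme will be dialyzed at its optimum, or the closest pH at which it stays stable. No phosphate will be used, as it precipitates calcium. We will save the final dialysate, centrifuge the protein, and remeasure concentration and activity.
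3. Doses will start at 0.4 mg/mL with identical calcium and be lowered if grades saturate.
4. Every enzyme patch will sit beside its own dialysate. Should that control injure the leaf, we will reduce buffer strength or use a less extreme pH. Inactivated protein, preferably a catalytically dead variant, will establish whether damage depends on catalysis.
5. Patches will be graded against their controls at five hours and daily through day seven. Dry necrosis will have a separate column.
6. Low scorers will be reassayed before exclusion, and each rank will carry its pH.

The basis for this design is narrow, largely visual, and does not separate pH from buffer composition. We will therefore also infiltrate all five in one Tris buffer at pH 7.5 and report how their grades shift. If the profiles prove similar, later runs can share a buffer. Any application with a fixed pH will require a further comparison at that pH on its own material.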